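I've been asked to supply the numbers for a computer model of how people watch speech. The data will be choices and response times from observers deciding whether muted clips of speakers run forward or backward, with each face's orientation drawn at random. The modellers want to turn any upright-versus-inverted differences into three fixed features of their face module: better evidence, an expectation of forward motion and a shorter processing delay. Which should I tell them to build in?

The usual move is to hand over all three differences, but that could build the trial schedule into the model as though it were face perception. I can expect a criterion gap near 0.3, with upright faces leaning "forward", and slightly slower answers to inverted faces. Neither is evident when orientations are blocked. Only the sensitivity advantage, about half a d′ unit, clearly appears both ways.

Could I just model a shared decision threshold? That is only a candidate explanation. Even mixing isn't proven responsible, since practice or the people tested might be.

So I need a blocked comparison, half upright first and half inverted first, keeping the footage, recruitment, trial numbers and exclusions identical. For each person and orientation, I'll convert the "forward" rates for forward and backward clips to normal deviates. Their difference is d′, and minus their average is the criterion. Then I'll test whether design interacts with orientation for criterion and log response time. Reliable shrinkage means the term must depend on design. Persistence means mixing alone doesn't explain it.

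I'll release the evidence parameter and withhold the other two until then.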